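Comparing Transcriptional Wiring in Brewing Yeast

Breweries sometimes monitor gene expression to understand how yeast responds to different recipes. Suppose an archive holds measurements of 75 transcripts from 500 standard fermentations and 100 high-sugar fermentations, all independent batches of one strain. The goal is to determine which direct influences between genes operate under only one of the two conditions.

This goal contains two searches, each needing its own resampling scheme. Simply contrasting two fitted networks confuses biology with statistical power, since the larger archive detects fainter relationships.

To search for edges exclusive to standard batches, generate full-size bootstrap samples of both datasets and fit a network to each. Order edges by pStandard − pSugar, where p is the proportion of fits containing the edge. Reducing the standard set to 100 would remove some spurious differences, but the accompanying loss of genuine ones usually leaves a worse ranking.

To search for edges exclusive to high-sugar batches, order them by pSugar − pMatched. The new term comes from repeatedly sampling 100 standard batches without replacement. Reduction now affects only the comparison group, and the area under the ROC curve is typically unchanged or higher. Gains in precision are less consistent.

Neither score is a significance test, and experience comes largely from sparse linear Gaussian networks with size ratios up to ten. Verify performance and choose thresholds on simulated network pairs resembling the data.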